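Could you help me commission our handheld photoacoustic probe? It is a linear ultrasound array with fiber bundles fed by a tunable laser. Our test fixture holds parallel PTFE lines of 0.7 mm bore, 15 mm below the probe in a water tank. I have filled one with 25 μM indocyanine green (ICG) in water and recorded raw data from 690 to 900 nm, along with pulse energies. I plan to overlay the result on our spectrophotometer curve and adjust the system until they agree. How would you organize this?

Before adjusting anything, scan copper sulfate and nickel sulfate beside the dye and compare their cross-sections. Aqueous ICG adsorbs to PTFE and apparently aggregates there, so even a perfect probe can disagree with your spectrophotometer. Expect a bright wall, a peak near 800 nm instead of 780 nm, and two bands of more similar height. Dividing by pulse energy cannot undo a change in the dye.

1. Match both sulfates to the dye's peak absorbance and record all three cuvette spectra. About 100 mM copper sulfate gives an optical density of 1 per centimeter at 810 nm.
2. Load them and a water blank into identical lines, and scan them together at equal depth under comparable light.
3. Examine the images before selecting regions. An ICG ring beside filled sulfate discs indicates adsorption. A linear array may show only the top and bottom of each tube, however. If the sulfates also look hollow, suspect bandwidth, viewing angle or reconstruction, and lean on the spectral check.
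4. Outline each entire tube, wall included, and subtract the background to get its mean signal S(λ).
5. Compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.
6. Compare calibrated nickel with its cuvette curve, since copper agrees automatically. If nickel agrees and ICG does not, leave the wavelength axis alone and investigate the dye and tubing.

Flushing with water and rescanning may reveal retained dye. For a usable ICG target, try another tube material or a serum-like medium. Both need testing, so require an image as filled as the standards and agreement with that same solution's cuvette spectrum.

The 20 nm estimate rests on narrow evidence, and aggregation is an inference, so never program that shift into the probe as a correction.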